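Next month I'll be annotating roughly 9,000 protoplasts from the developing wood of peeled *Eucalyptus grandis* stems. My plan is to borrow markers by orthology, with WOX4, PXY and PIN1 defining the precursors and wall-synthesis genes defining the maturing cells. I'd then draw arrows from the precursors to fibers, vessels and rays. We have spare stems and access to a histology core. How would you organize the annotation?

Compare photosynthesis and meristem-initiation genes in your proposed precursors before drawing any arrows. In poplar wood, a cluster named with those three markers can instead be ray parenchyma, making the ray arrow point the wrong way. That finding isn't consistent across labs or established for eucalyptus, so look directly in your data.

Score both gene sets, plus ANT, relative to your other clusters. Should only photosynthesis be raised, rename the cells putative rays and start no arrows there. Strong meristem genes and weak photosynthesis support a candidate precursor, even when ANT is undetected. Any other result means subclustering and leaving arrows off until you have references covering cambium.

If your core offers laser microdissection, get a second opinion by sequencing three replicates each of rays, vessels and fibers. Calculate Pearson correlations between each cell's UMIs and each type's mean TPM, and count the upregulated genes each cluster shares with each type. Annotate where the two agree, then look for separate ray and axial origins where meristem-initiation expression peaks.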